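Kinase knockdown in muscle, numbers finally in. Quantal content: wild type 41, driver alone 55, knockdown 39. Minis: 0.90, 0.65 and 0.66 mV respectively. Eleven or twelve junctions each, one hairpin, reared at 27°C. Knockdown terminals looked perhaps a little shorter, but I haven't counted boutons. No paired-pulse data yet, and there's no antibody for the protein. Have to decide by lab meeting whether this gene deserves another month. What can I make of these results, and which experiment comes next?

I'd give it the month, because the kinase may be needed for homeostatic compensation. Multiplying minis by quantal content gives roughly 37 mV for wild type, 36 for driver alone and 26 for knockdown. The driver apparently shrinks minis and release rises to compensate, but that rise fails in the knockdown. Its resemblance to wild-type quantal content is therefore misleading, and driver alone is your baseline.

Next, test a second, nonoverlapping hairpin against the driver with a control hairpin at 27°C, since an off-target effect would sink the story. Check knockdown by body-wall qPCR, and count boutons and active zones in those fillets, as smaller terminals could also explain reduced release.

If it replicates, test with and without a GluRIIA mutation at 25°C, since warmth can itself limit compensation, though mainly from about 29°C. Recheck knockdown, as cooling weakens Gal4, and confirm that the mutant compensates with the control hairpin. Ideally, find a driver that leaves minis normal. Normal baseline release with failed compensation would make the case. Paired pulses can wait.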